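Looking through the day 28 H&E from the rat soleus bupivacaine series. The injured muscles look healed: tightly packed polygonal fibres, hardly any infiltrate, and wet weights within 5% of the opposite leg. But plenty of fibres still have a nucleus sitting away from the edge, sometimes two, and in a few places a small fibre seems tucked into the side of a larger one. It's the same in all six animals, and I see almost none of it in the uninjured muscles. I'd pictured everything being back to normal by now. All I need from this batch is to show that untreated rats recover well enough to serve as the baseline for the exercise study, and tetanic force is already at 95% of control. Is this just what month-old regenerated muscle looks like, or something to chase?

This is normal month-old regenerated muscle, and there is nothing to chase. Internal nuclei persist for months in rodents, and the small tucked-in fibres are almost certainly branched or split fibres, left by incomplete fusion during repair. With force at 95%, matching weights and little infiltrate in a consistent series, you have your baseline.

For the exercise study:

1. Define recovery by force, mass and fibre cross-sectional area, since internal nuclei mark past regeneration.
2. Record the percentage of fibres with internal nuclei now, which also shows how complete the injury was.
3. Include injured sedentary controls at matching times, so these features aren't mistaken for exercise damage.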